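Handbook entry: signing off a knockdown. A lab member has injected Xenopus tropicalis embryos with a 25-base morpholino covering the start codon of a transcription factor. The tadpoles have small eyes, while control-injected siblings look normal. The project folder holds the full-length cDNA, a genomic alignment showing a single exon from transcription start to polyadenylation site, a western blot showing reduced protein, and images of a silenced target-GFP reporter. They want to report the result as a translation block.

A hasty reviewer would wrongly hold this result back for a splicing assay on the target. That assay matters when a morpholino spans an exon–exon junction, where roughly 12 paired bases may suffice for intron retention, or binds within an internal exon, which can be skipped even if it carries the start codon. This gene has one exon, so follow the ordinary sign-off.

1. Confirm that the target matches your colony's sequence, because mismatches weaken binding.
2. Quantify the western against a loading control at the dose used to score eyes. With no intron to remove, protein loss and reporter silencing support blocked translation.
3. Score eye size blind against control-injected siblings from several clutches, because clutches vary and injection itself can disturb development.
4. Reproduce the defect with a non-overlapping morpholino. Any oligo can affect unrelated transcripts, including their splicing, but two different sequences are unlikely to share accidental targets.
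5. If these checks agree, report a translation block, since the target has no splicing step to offer a competing explanation.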